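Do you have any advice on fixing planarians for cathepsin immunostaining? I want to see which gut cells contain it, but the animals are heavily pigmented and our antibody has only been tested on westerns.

I'd start with formaldehyde fixation and peroxide bleaching, and run a Carnoy's batch alongside, since a western antibody may work in only one. Assuming Schmidtea or Dugesia, use 2 to 5 mm animals starved for a week, because food in the gut gives heavy background.

- Kill and remove mucus in 5% N-acetylcysteine in PBS for 5 minutes, then fix in 4% formaldehyde in PBS with 0.3% Triton X-100 for 20 minutes.
- For the Carnoy's batch, kill in ice-cold 2% HCl for 30 to 60 seconds, fix in 6:3:1 ethanol, chloroform and acetic acid for two hours at 4 °C, and rinse in methanol.
- Bleach in 6% hydrogen peroxide overnight under a lamp. Use methanol as the diluent for Carnoy's animals, and split the formaldehyde batch between methanol and PBS with Triton, since some epitopes dislike methanol.
- Rehydrate, block for four hours in 1% BSA with Triton, and try primary at 1:100 and 1:500 overnight at 4 °C. Wash for at least six hours and use a far-red secondary to minimize autofluorescence.

If signal is weak, try 10 mM citrate at pH 6 for 10 minutes at 95 °C, which often helps antibodies that recognize denatured protein. Tyramide amplification is the next step.

To identify the cells, I'd move the best condition to 10 to 20 µm cryosections with DAPI, where phagocytes and goblet cells are much easier to distinguish. Sections also let you skip bleaching if it harms the epitope, since the body pigment lies just under the epidermis.

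Include a secondary-only control from the start, and confirm specificity by loss of staining after cathepsin RNAi, allowing a week after the last feed. If the antibody never works, fluorescent in situ hybridization with gut cell markers will still show which cells express the gene.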